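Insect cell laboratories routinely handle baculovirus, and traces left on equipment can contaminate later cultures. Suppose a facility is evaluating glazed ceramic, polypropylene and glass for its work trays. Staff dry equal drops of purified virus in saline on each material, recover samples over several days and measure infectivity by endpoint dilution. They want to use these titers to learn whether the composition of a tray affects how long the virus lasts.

The inoculum in such a test is best expressed as infectious units per wetted area. Polypropylene holds a drop in a compact bead, while clean glass spreads it widely. Since crowded deposits generally remain infectious longer, equal drops can produce different survival times even when composition has no other effect.

Measure footprints from scaled photographs, and divide each dose by its footprint. Then choose one density that starts all materials several logs above detection. Apply the same dose and volume to equal marked areas if the liquid will stay there. Otherwise, use concentration = target density × footprint / drop volume. A drop covering three times the area thus needs three times the concentration. Report doses and drying times, which will now differ.

Run a tenfold lower density alongside, and compare times to a shared detection limit at constant temperature and humidity. Differences remaining at matched density suggest effects beyond spreading. Evidence outside glass and coated glass is lacking, so check on one material that doubling both dose and area leaves survival about the same.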